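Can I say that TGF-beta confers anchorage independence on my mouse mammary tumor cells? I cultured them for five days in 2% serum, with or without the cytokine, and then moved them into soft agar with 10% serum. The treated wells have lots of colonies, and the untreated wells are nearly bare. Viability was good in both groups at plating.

You need another control first. Your cells may normally grow in agar, with the days in 2% serum suppressing that ability. Adding 10% at embedding does not guarantee recovery. This is known from only one colorectal line, so test it directly: rerun both groups beside untreated cells kept in 10% from seeding, using equal viable numbers. The 2% control measures the cytokine's effect, and the 10% control shows the line's usual ability. If treated cells exceed only the former, report increased growth after low-serum culture, which could reflect preservation or restoration.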